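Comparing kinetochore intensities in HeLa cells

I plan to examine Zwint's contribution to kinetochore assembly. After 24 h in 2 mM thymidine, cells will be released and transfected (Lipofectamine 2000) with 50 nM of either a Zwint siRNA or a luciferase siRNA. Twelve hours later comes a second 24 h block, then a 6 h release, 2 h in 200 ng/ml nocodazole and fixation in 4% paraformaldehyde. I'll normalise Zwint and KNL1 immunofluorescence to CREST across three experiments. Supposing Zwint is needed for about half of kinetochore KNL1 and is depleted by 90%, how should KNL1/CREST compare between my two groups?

Let's begin with what this method relies on. Double thymidine synchronisation and lipid siRNA delivery were largely worked out in cells like HeLa, which transfect readily, cycle in about a day and resume replication promptly. We have those properties here. We also have 44 hours between transfection and fixation, a reasonable window for the depletion you assume.

Will we have the right cells to measure? HeLa cells typically reach mitosis roughly eight to ten hours after release, so fixing at eight catches the front of the wave. That may limit the mitotic fraction, but imaging needs only a modest number of cells, provided we select those with condensed chromosomes. Nocodazole puts both groups in a comparable, largely unattached state, and CREST recognises inner centromere proteins that should not depend on Zwint.

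We should also ask whether the siRNA could lower KNL1 through another transcript. Seed-mediated silencing is possible at 50 nM, and the luciferase control cannot exclude it. To change our prediction substantially, though, this particular sequence would have to suppress KNL1 or one of its recruitment factors appreciably, and nothing here suggests that. A second siRNA or a resistant Zwint rescue would secure the attribution, but the possibility doesn't shift our expected value.

Now we can do the arithmetic. Half of KNL1 is independent of Zwint and stays. If the other half scales with the remaining 10% of Zwint, we keep 0.5 + (0.5 × 0.1) = 0.55. So we expect background-subtracted KNL1/CREST in the Zwint siRNA group to be roughly 55% of the luciferase control, a drop of about 45%, with Zwint/CREST near 10% of control.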